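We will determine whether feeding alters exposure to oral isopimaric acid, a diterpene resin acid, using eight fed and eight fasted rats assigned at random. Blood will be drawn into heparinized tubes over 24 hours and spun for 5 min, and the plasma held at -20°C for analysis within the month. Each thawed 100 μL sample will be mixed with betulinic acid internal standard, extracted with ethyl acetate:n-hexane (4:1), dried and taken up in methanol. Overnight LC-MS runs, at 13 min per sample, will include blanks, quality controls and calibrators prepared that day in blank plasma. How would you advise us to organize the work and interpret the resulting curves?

The main practical constraint is instrument time. Sixteen rats sampled about ten times give 160 injections, or roughly 35 hours before standards, so three or four overnight runs are needed. Drift could mimic a food effect if the groups were run separately, but balanced batches with fresh calibrators prevent this.

Feeding also changes plasma lipids, which could alter recovery or ionization in ways that betulinic acid does not fully track. With extraction and chromatography, this bias is likely to be small beside a meaningful food effect, and spiked fed and fasted plasma can confirm that. Predose samples will reveal interference from isobaric eicosapentaenoic acid or resin acids from softwood bedding. Storage loss is unlikely to matter, since this compound has no readily hydrolysed group, and controls frozen with the samples would expose it.

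The plan is sound. Each rat's whole profile should stay in one run, with equal numbers of fed and fasted animals and interspersed quality controls. Sampling should be dense early and continue through any delayed peak. AUC and Cmax should be compared as fed/fasted geometric mean ratios with confidence intervals, after checking that little area lies beyond 24 hours. A changed AUC means altered exposure, whereas a later, lower peak with unchanged AUC means slower absorption.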